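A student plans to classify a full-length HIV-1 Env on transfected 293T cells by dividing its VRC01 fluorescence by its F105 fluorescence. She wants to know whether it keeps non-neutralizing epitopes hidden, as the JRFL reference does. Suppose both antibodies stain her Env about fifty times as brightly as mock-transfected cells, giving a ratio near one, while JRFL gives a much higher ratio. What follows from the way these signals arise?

Each signal is roughly background plus surface Env multiplied by binding per Env. Subtracting background and dividing cancels the amount of Env, leaving VRC01 binding relative to F105 binding.

This fails when both signals approach background, as with JRCSF on 293T cells, which behaves as cleaved yet barely stains with VRC01. PGT151 and F105 must then be judged separately against an independent expression marker.

Here both signals far exceed background, so the cancellation holds and the low ratio reflects strong F105 binding. She should conclude that her Env exposes non-neutralizing epitopes.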